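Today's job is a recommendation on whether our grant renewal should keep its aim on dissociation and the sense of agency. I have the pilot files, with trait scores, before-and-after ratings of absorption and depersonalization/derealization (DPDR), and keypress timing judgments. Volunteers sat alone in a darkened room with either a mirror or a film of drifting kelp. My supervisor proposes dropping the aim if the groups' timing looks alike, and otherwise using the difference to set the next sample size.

People who passively watch nature footage alone in dim light tend to dissociate somewhat, with DPDR rising at average and high trait levels. Our pilot may therefore compare two inductions, and both funding decisions would inherit that problem.

First I will estimate the kelp group's own DPDR change at the trait mean and one standard deviation either side. If it rises, similar timing is no reason to drop the aim. Any gap could also be understated, perhaps by half. Required sample size scales with 1/d², where d is the standardized difference, so halving the gap would quadruple our recruitment estimate. That fraction is too uncertain to use as a correction. I will recommend a fresh pilot instead.

1. Above all, controls will read a factual article, perhaps on tapestry, until asked to stop. Room, light and duration will match the mirror session. Kelp becomes an optional third arm.

2. I will collect trait scores on a different day, beyond the induction's influence.

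3. I will measure DPDR and absorption separately at baseline, after induction and after the timing task. That task must be prompt and brief, because the state may last only ten minutes or so.

4. I will predict that average and high dissociators gain absorption everywhere, but gain little DPDR while reading. Low dissociators may gain no DPDR anywhere. Mentioning facial illusions is unnecessary.

5. I will fit condition × time × trait with participant as a random effect, testing reading against the inducing arms, then kelp against mirror.

6. I will repeat my control check on the readers, since reading is only lightly tested.

7. I will assess agency by questionnaire as well, because high dissociators may report less of it regardless of their timing.

The renewal should admit that evidence for an implicit agency effect is modest, and budget for a small one.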